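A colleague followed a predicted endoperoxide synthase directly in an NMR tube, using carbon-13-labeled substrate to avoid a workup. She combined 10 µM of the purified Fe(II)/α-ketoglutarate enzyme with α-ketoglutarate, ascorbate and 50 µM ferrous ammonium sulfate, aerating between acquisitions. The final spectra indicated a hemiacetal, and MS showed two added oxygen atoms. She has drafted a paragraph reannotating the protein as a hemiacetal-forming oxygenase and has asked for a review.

Reannotating now could credit the enzyme with a compound made by the reaction mixture. Most of the iron in that tube was unbound, and ascorbate kept it ferrous. Such iron can rearrange an endoperoxide into an isomer, so both the mass and the spectral assignment could be correct while the function is wrong. Skipping the workup gives no protection, and adding EDTA afterward reverses nothing.

She should repeat the experiment without the iron salt, using protein that has never met a chelator and so should retain its metal. A companion tube should receive 100 µM FeSO₄. She should compare early and late spectra, along with LC-MS retention times of aliquots quenched without acid. If turnover fails, she can titrate in up to roughly one iron per enzyme.

If a different product of equal mass appears without the supplement, she should isolate it and test for a peroxide by hydrogenolysis, which should add 2.016 Da. Iron's role remains an inference until enzyme-free Fe(II) and ascorbate convert that product into her hemiacetal. If both tubes give the hemiacetal, the supplement is not the explanation.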